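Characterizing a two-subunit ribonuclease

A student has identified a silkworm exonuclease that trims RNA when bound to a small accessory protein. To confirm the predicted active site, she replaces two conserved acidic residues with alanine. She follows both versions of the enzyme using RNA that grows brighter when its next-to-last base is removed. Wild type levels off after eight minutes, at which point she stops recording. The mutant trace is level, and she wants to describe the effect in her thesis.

She should first record for much longer. Releasing this reporter takes two excisions, and the resulting lag should lengthen as catalysis slows. Over eight minutes, a weak enzyme and an inactive one can look alike.

Losing conserved carboxylates does not decide the matter. SARS-CoV-2 nsp14 D90A/E92A may retain nsp10-dependent activity on 2-aminopurine RNA, yet can appear dead by FRET or gel. Labs disagree for unknown reasons, so test each mutant directly.

Read for several times as long as wild type needs, beside substrate without enzyme. Convert fluorescence to fraction cleaved with (F − F_RNA)/(F_free − F_RNA), using equimolar substrate and free reporter. Compare the lags and the later linear slopes per unit enzyme.

Should the mutant rise, assay it and the accessory protein, purified separately, both singly and mixed at matched concentrations. Similar activity from a single component points to contaminating RNase. Activity confined to the mixture favors real catalysis, although carried-over wild type is not excluded. Check the preparation on a gel, then state whether activity was detected, under what conditions, and with what detection limit.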